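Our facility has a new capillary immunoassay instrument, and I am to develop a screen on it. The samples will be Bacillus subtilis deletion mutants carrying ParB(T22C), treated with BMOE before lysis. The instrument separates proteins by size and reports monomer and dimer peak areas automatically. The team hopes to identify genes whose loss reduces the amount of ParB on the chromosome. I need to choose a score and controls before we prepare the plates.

Dimer area over total area is the easy score, but capillaries measure the same chemistry as a gel. They count closed gates. With normal hydrolysis, much of the ParB gathered around parS seems to be open, leaving my positive control near background. Better sensitivity would not turn that small closed population into a measure of everything bound.

Could I build the screen in E78Q? Its gate closes largely without parS, so a mutant with poor loading could still score well. E111Q has the same problem.

I will propose a smaller panel with hydrolysis-proficient ParB, scored by anti-ParB ChIP-qPCR. Each mutant gets recovery relative to input at the parS sites, their flanks and one distant locus. The parent and a strain lacking parS go in every batch.

Candidates then get ChIP-seq, ideally with a spike-in. Integrating background-subtracted signal across each observed domain will separate reduced occupancy from broader spreading. I will check them by imaging the share of ParB in foci. The instrument can still check total ParB levels.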